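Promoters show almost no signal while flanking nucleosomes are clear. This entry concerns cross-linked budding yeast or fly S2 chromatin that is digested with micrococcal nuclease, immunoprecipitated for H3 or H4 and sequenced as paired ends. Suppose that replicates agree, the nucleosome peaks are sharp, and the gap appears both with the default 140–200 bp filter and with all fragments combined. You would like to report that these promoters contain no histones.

Neither plot establishes that. In both systems, light digestion releases short, histone-associated fragments from many such promoters. The default filter removes them, and combining sizes drowns them out.

Check the digestion first. You need a very light sample and another with at least ten times as much enzyme, both immunoprecipitated. If you have only a heavy digest, prepare new material, because the signal fades with digestion.

Next, replot. Separate fragments under 140 bp from those of 140–200 bp, with the boundary just below your nucleosome peak. Normalize each set to its own total in counts per million, and view both around transcription start sites.

If the short track is blank, confirm that library cleanup retained small DNA. Then calculate fragment count × 170 / mappable genome size. Aim well beyond 240 overall and 1.3 for light-digest short fragments, as those levels still lose at least half of callable positions. Recover the small DNA or sequence more as needed.

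If adequate data remain blank, keep your standard analysis. If a short peak occupies the gap, report histone-associated DNA there.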